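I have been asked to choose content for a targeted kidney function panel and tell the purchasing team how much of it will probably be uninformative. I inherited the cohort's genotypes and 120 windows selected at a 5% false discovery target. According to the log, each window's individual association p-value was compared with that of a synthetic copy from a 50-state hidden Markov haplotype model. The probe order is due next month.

My first thought is six useless windows, but that assumes the 5% is real. These copies are hidden Markov model knockoffs scored marginally, a pairing that can run above target. Restricting the panel to common variants would not rescue it. The likely trouble is that real windows track nearby causal variants better than their copies do.

So I need to measure how this generator behaves with this score. I will simulate several hundred traits with plausible effects on our genotypes and repeat the entire selection. For each, I will record the proportion of chosen windows holding no causal variant, entering zero if none are chosen, and then average. I will try several distance tolerances, since a near miss might still suit a panel.

I would rather order from a fresh scan using sequential regression knockoffs, checked the same way. If that passes, I can quote 5% of its selections as a rough loss. If time runs out, purchasing gets the old pipeline's simulated rate, because I have no standard correction to apply.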